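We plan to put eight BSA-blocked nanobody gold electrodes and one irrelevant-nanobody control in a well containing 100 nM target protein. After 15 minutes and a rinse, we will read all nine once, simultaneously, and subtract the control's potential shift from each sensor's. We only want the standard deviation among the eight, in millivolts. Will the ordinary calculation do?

Best answer: Your control goes through the exposure too, and a control that responds can distort a comparison. When one face of a mouse ear receives ultraviolet light, the shaded face loses deep pigment, inflating the apparent gain opposite.

Your control may well move, since protein can raise a blocked nanobody electrode's potential even after being rinsed off. That would bias the mean response. To alter the spread, however, it would have to contribute different errors to different values. You are subtracting one identical number from all eight, which leaves their standard deviation exactly as it was.

Prepare the electrodes as planned, calculate the usual sample standard deviation, and report it as within-well variation in millivolts.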